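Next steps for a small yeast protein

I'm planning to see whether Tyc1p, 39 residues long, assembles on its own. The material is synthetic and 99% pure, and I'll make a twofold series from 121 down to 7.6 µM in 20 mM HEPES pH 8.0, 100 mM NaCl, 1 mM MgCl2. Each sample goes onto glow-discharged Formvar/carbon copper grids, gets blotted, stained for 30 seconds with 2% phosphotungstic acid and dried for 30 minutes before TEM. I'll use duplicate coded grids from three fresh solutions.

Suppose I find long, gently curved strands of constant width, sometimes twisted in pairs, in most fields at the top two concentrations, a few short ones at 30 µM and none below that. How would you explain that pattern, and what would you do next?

Let's start with what the microscope sees. Contrast comes from tungsten scattering electrons, so a pale strand is something that excludes stain, which needn't be protein. Dried salts, stain deposits and creases in Formvar can all look elongated. But if we had no peptide polymers, what would we expect? Buffer, stain and film are the same throughout the series, so their features should turn up at 7.6 µM too. We would also expect angular crystals, cracks or folds of varying width. Peptide can change how stain spreads, but that hardly explains uniform, curved strands that twist in pairs and become shorter and rarer on dilution.

Could we be making real peptide filaments on the grid? Drying concentrates the sample, and phosphotungstate is a polyanion that can aggregate peptides. However, we blot away most of the material before a brief stain, and rapid precipitation would more likely give clumps or ragged networks. To explain the whole pattern it would have to build long, ordered, paired strands very quickly. That is possible, but less likely than their being present already. As for the 1% impurity, it would have to be an exceptionally efficient filament former to supply most of what we see.

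So our best explanation is that Tyc1p self-assembles into filaments, with an apparent threshold around 15 to 30 µM under these conditions. That range is rough, since adsorption and incubation time affect what we detect. Next we would run a finer series from about 10 to 60 µM at fixed incubation times, alongside buffer-only grids and a second stain such as uranyl acetate. We would confirm assembly in solution by light scattering or ultracentrifugation, checking that Tyc1p pellets and whether the soluble concentration plateaus. Cryo-EM could then reveal the structure without stain or drying.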